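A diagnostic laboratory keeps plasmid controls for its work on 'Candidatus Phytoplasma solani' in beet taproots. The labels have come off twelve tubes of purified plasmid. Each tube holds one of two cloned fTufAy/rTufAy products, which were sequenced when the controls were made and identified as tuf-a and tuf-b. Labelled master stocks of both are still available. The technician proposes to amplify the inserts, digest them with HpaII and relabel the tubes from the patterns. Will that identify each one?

The answer follows from the two events that produce a restriction pattern.

First, the primers must yield a product. The number of samples that can be typed is at most the number tested multiplied by the fraction that amplify. In extracts of infected beet taproots, that fraction can be little more than half with the standard nested primers, for reasons that remain unknown. Weak and negative field extracts therefore need fusAF1/tufBR1 followed by fusAF2/tufBR1.

Second, an enzyme cuts the product wherever its recognition site occurs. A pattern identifies a type only if no other candidate gives the same fragments. HpaII separates tuf-a from tuf-b but groups tuf-d with tuf-b, so unknown field infections also require TaiI or sequencing.

Here, each tube contains one of two purified, sequenced clones. The inserts carry the primer sites, the template is abundant, and tuf-d is not a candidate. Each HpaII pattern thus points to exactly one type, and the technician's plan is sufficient.

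1. Number the tubes and dilute an aliquot of each to the concentration normally used for the PCR control.
2. Amplify with fTufAy/rTufAy, including both master stocks and a water blank. Omit the outer round, because the clones contain only the inner fragment.
3. Confirm a band of about 940 bp on 1% agarose, with nothing in the blank.
4. Digest each product with HpaII at 37°C according to the supplier's instructions.
5. Separate the fragments on 8% polyacrylamide alongside the digested master stock products and an uncut sample.
6. Label each tube with the type that it matches. If a pattern looks incomplete or mixed, repeat the digest, and replace the tube from the master stock if doubt remains.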